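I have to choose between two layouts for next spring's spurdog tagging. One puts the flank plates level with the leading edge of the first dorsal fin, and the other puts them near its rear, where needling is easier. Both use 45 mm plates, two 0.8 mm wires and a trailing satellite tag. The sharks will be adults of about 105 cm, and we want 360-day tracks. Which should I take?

Either way, two fine wires must bear a continual pull for a very long time. Material that is easy to pierce may also be easy for a loaded wire to plough through, a little each week. So I should compare what lies between the plates.

At the rear there is only thin muscle. Wires migrate out of it, presumably through the tag's drag, and shedding can follow at six or seven months. Easier handling could cost me nearly half of each track. At the front there is cartilage, at the base of the dorsal spine, and this can hold for a year, though the evidence is sparse and comes from pregnant females.

I'll take the forward layout, making sure that the front wire actually goes through that cartilage. First I'll open a carcass of about 105 cm to fix a depth that avoids the hard spine and the vertebral column. Then, on each shark, I'll align the front holes with the spine's base, push the needle through the firmer tissue there, and pass the rear needle parallel through muscle.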